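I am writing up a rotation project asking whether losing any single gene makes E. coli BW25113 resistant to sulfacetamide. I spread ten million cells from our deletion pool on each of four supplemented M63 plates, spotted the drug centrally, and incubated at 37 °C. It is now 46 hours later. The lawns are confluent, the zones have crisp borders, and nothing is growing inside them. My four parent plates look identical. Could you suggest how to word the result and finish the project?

The accurate wording today is "inconclusive at 46 hours". Return all eight plates to the incubator until day seven. Sulfacetamide is a sulfonamide, and mutants resistant to this class may take about a week to form visible colonies in the zone. Your confluent lawns and crisp borders reflect growth where drug is scarce, so four matching plates cannot establish a negative.

Take photographs now and guard against drying. At one week, compare library counts with the parent counts, which measure background from spontaneous mutants and waning inhibition. Nobody can promise that a shorter wait is safe, as the minimum has not been established, but daily photographs will show when your own excess stabilises.

Identify up to about 48 colonies per plate by sequencing, and shortlist deletions seen at least twice. Mix each 1:500 with BW25113, run another seven-day assay, and check four colonies from the zone. Finding the mutant in three or four strongly confirms it.

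Should nothing emerge, write "no resistance detected after seven days under these conditions", noting that essential genes and slight effects could be missed.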